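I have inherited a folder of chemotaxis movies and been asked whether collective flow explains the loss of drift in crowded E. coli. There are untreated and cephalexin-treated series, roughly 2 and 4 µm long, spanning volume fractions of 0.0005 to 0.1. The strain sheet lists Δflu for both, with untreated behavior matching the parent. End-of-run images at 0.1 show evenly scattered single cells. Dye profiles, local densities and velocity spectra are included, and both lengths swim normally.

Can I treat length as the variable here? I would doubt it if these cells made Antigen 43, since the drug could then leave them clumped as well as longer. But flu is deleted in both series, and the final images show dispersal under the most demanding conditions. I can work with the data as they are.

I need swimming speed at every density, because crowding can change it considerably. I will use differential dynamic microscopy and read the long cells' speed from the low-q plateau, to avoid underestimating it.

Then I will divide each population drift by the motile fraction and the square of that speed. Scaling each series to its own dilute coefficient will remove the head start that long cells have on their own.

For the horizontal axis, I will take each normalized spectrum at the high-density peak position and subtract the dilute baseline. If both lengths fall along one curve, I will say that this supports collective flow as the link between length and the loss of chemotaxis, without claiming proof.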